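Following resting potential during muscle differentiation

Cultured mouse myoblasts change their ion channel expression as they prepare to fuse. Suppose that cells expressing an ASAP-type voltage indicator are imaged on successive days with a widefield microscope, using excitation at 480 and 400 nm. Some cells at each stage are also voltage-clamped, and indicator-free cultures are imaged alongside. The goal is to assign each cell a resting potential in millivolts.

Locate the plasma membrane at 480 nm and take both intensities from those pixels alone. Make the selection as thin as the fluorescent edge, superimpose it on the 400 nm frame, and reject sections adjoining internal puncta. Subtract each channel's background from its mean, then form F480/F400. Convert this to voltage with clamped cells measured under the same selection rule, optics, and buffered pH.

Averaging over the entire cell is tempting because the cytoplasm often looks blank at 480 nm. However, indicator in acidic organelles can fluoresce strongly at 400 nm while reporting nothing about the surface. With an indicator that dims on depolarization, the result is a falsely positive shift that varies from cell to cell. A change in trafficking during differentiation could thus pass for an electrical change. Indicator-free cultures reveal only autofluorescence and cannot account for this light.

This behavior has been described qualitatively for rEstus in HEK293T cells. In myoblasts, inspect both channels at every stage, and tighten the selection if including more cytoplasm reduces the ratio.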